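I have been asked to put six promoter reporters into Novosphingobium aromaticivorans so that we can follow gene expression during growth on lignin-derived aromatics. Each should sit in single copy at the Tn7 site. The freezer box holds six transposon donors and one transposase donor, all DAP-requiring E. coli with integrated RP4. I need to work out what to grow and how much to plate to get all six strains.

My instinct is to mix each transposon donor with the transposase donor and recipient. But triparental recovery in this species can swing more than a hundredfold, so some constructs could give me nothing. I will include a DAP-requiring pEVS104 helper strain from the start. It improves recovery even when donors already have transfer genes, though nobody knows why.

With washed cultures at OD600 3, I will combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. I will pellet at 4,000 × g, spot on antibiotic-free DAP agar, and leave it four hours at 30°C. After resuspending in 1 mL, I will plate dilutions and the concentrated remainder on selective medium without DAP, and count recipients without antibiotic. Resistant CFU divided by recipient CFU gives my frequency. The evidence is thin, so I will run several matings and confirm junctions by PCR.

Pre-expressing tnsABCD from a curable plasmid helps substantially in Rhodobacter sphaeroides, but I would have to test that fallback here.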